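Can identical handling make an unfair comparison? I've been reading that mild detergent, left in staining buffers, strips a protein from the edge of old Toxoplasma cysts more readily than young ones. Why age matters is unproven, but the protein falsely appears to migrate inward.

Handling can also hide a difference. The regulator YAP1 slips off chromatin during cell fractionation, so conditions with different binding can look alike, even with normal histone controls. Both readouts partly measure resistance to the preparation.

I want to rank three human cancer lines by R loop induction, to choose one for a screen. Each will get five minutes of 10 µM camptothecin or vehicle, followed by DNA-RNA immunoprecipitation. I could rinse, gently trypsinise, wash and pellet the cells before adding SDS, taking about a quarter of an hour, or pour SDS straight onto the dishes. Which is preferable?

My ranking could likewise reflect which associations withstand detergent, since the shakiest disappear first. Treated cells resemble the older cysts in being especially vulnerable. Their topoisomerase I is trapped mid-cut, and instant SDS leaves permanent nicks that probably release nearby hybrids. As with YAP1, real differences could flatten, and I might reject a strong responder.

Shortening detergent exposure, as for cysts, wouldn't close those nicks. The living enzyme needs drug-free time to reseal them, which the slower harvest supplies. I'll trypsinise with warm solutions, hold every line to 15 minutes from washout to lysis, and check in parallel dishes that trapped complexes are near baseline in all three.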